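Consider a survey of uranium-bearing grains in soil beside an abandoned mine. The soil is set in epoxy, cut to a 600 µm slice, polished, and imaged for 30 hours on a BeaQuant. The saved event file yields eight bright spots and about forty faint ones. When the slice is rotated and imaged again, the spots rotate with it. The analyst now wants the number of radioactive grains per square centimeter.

Rotation cannot validate these spots. Slices thicker than about 100 µm can carry surface air pockets, which create faint false hotspots and turn with the sample. Energy spectra do not reliably expose them either.

Instead, sort every spot's timestamps into about 25 equal intervals, keeping the earliest hours, and plot the fraction of its counts in each. Uranium grains stay level within counting noise. Air pockets typically climb for roughly 4–10 hours and then plateau, while dust and electronic discharges fade. Count only steady spots, and list those with too few events as unresolved.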